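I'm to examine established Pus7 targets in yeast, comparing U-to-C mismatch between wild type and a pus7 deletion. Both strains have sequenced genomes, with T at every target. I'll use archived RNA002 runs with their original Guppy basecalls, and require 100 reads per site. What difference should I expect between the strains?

Strain variants could mimic modification, but the genome sequences exclude them.

I am still relying on a sequencer's slip, and that becomes unsafe when a change of chemistry or software corrects the slip. On RNA004, real pseudouridines can show almost no C calls, making background-corrected Dorado occupancy the better score. Labs' results there are mixed, so I'd check with standards if we ever switched.

These reads, however, are RNA002 with the original basecalls, the very conditions in which the signature works. Nothing has intervened to remove it.

I expect excess C calls in wild type, varying by site, and a drop towards background in the deletion. I'll compare the mismatch fractions as usual, and take that drop as evidence of Pus7-dependent modification.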